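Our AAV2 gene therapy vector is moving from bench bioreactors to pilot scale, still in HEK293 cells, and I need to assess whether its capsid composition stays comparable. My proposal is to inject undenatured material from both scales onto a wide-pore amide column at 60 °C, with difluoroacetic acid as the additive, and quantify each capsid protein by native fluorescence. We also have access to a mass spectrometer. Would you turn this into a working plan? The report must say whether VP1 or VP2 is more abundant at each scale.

Numbers like these come from software dividing a fluorescence trace into peaks and assigning each slice of area to one protein. At 60 °C, AAV2's VP1 and VP2 overlap on your column, so the slice labeled VP2 contains some VP1. Expect a VP1:VP2 ratio about half of what a cool column gives, which is enough to put the wrong protein on top. Both scales could agree closely and both be misreported.

First, bring the column to 25 °C. This matters more than anything else below, because it delays elution and takes the valley between the two almost to baseline. A compromise at 45 °C still costs about a quarter of the ratio.

Second, add 0.1% v/v difluoroacetic acid to both water and acetonitrile. One suitable program, for a 2.1 × 150 mm column with 1.7 μm, 300 Å particles, runs at 0.1 mL/min. Begin with 3.5 minutes at 85% acetonitrile, step to 64.5% in 0.1 minute, stay there for 7.1 minutes, and descend to 58.5% across 21.3 minutes.

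Third, make replicate 1 μg injections of undiluted vector, alternating bench and pilot samples. Set excitation to 280 nm and emission to 348 nm.

Fourth, integrate four peaks. VP3 comes first, followed by a minor peak that is possibly a modified form of it, then VP1 and finally VP2. Divide each area by the four-peak total and multiply by 60. The results are apparent copy numbers unless you calibrate.

Fifth, use your mass spectrometer to verify which protein leads. Deconvolute the intact spectra, add up the extracted ion areas for each main protein's proteoforms, and scale the total to 60. That ranking survives overlap, although the mass-based VP1:VP2 ratio climbs by more than half between 25 and 60 °C, so it cannot serve as a correction for hot runs.

Base both the ranking and the comparability conclusion on data collected at 25 °C.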